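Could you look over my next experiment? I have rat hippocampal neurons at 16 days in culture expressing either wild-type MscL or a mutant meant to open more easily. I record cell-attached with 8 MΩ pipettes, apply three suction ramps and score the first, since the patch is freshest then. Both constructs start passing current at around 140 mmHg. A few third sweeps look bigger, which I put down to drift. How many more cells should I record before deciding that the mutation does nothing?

Change the protocol before adding cells, because those bigger sweeps may hold your answer. Initial suction often evokes only flickery, partial activity, probably restrained by the cytoskeleton. Scoring it can nearly double a sensitive mutant's threshold and make it resemble wild type.

1. Pilot about ten ramps per patch to 150 mmHg, continuing past flickers and allowing recovery. Then fix the rate, rest and cycle limit.
2. With construct and pressure hidden, label each response partial or full. Full ones are large, comparatively quiet and shut abruptly on release. Drop sweeps that never return to baseline.
3. Measure the pressure where evoked current begins, and average the classes separately in each cell.
4. Compare the cells' full thresholds. Pooling the classes would dilute any effect.
5. Also report partial thresholds, cycles needed and the share of patches that never convert. Leave their full thresholds missing.

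This approach rests on little evidence, so confirm that your full thresholds plateau, that excised patches give similar values, and that equally stimulated reporter-only neurons show no comparable current.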